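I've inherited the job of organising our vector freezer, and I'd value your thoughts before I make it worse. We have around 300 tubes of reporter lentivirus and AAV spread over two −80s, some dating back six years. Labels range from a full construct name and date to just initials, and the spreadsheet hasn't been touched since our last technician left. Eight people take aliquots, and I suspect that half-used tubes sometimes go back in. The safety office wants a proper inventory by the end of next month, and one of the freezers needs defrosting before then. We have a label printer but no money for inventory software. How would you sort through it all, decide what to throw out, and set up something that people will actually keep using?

I'd do the inventory and defrost as one job, moving everything worth keeping into numbered boxes in one freezer. First, ask the safety office which fields they need, secure temporary −80 space, and give everyone two weeks to claim their tubes. Save a copy of the old spreadsheet, since it may decode some initials.

Set up a shared sheet with one row per batch, recording ID, vector type, construct, envelope or serotype, titre, date, owner, biosafety level, location and tube count. Then allow two half-days with a colleague, one reading and one typing, working through a box at a time on dry ice. Test your cryogenic labels first, because many won't stick to frozen tubes. Labelling the box and recording positions is enough for legible old stock.

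Sort into keep, query and discard. Keep anything identifiable that someone will plausibly use. Age alone is no reason to discard, since both vectors can last years at −80, but retitre old batches before important experiments. Discard leaking tubes, unwanted stock and replaceable half-used aliquots, especially lentivirus, which tolerates thawing less well than AAV. Give mystery tubes until a fixed date in a query box, and email the former technician. Get your PI's approval for the discard list, check that anything valuable can be remade, and use your approved biological waste route.

Defrost at least two weeks before the deadline. Allow two or three days, and reload only once the freezer has held temperature overnight. Separate lentivirus from AAV, and split irreplaceable batches between the freezers.

To keep it going, make taking a tube nearly effortless: hang a sign-out sheet and pen on each door, with a QR code for the inventory. New batches get an ID, printed labels and single-use aliquots before going in. Provide a leftovers box for thawed tubes, marked with a dot per thaw, so that nobody slips them back into stock. Spend fifteen minutes monthly updating counts and checking one box, and name a deputy so that the system outlasts you.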